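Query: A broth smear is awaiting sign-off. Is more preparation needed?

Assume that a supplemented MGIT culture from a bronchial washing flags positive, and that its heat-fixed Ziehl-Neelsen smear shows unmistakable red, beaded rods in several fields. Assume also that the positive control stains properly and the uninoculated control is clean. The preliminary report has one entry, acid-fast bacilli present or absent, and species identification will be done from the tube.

Ordinary heat fixation has a weakness with broth cultures: it holds the smear poorly, even when the medium contains albumin. Counts come out low, and something like one positive culture in three can be read as negative. This matters when a slide looks empty or when the number of organisms is the result. The remedy is to give the heated smear UV-C before staining, with 10 minutes at about 3.5 mW/cm² as an opening exposure. The albumin then forms a persistent film, which is thought to keep the bacilli in place.

Here the rods are already plain to see, and the report asks only whether they are present. Poor retention can hide organisms, but it does not undermine the ones in view. The controls support the reading, with no sign of a staining fault or carryover. A second slide with many more bacilli would produce the same entry, and identification draws on the tube, so it does not depend on how many stayed on the glass.

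Accept the existing smear, report acid-fast bacilli present, and send the culture for identification.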